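Can a stricter filter make a result worse? On microarrays, inherited DNA gains and losses earn scores that grow with the number of probes they span. Raising the threshold removes real variants covering a few probes, while long, faint artifacts can survive. Analysts do better to admit candidates generously and then examine each signal. Any cutoff tied to a property that some true cases lack will remove those cases as a class.

**Exercise**

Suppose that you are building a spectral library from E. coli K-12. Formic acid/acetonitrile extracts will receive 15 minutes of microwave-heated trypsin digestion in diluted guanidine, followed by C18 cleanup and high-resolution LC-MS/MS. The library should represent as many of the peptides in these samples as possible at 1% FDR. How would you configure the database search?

**Solution**

The search, too, screens candidates before weighing their evidence, so an atypical class can vanish. The missed-cleavage limit corresponds to the score threshold, and long, partly digested peptides to the small variants. Such peptides can dominate a digest this brief, leaving a default library sparse and biased toward short sequences. Unlike the variants, they receive no score at all, so relaxing a score cutoff afterwards cannot retrieve them.

The search itself must be widened. Five missed cleavages typically yield about 2.4 times as many peptides as two. Calculate M = z × (m/z − 1.0073) for every fragmented precursor, allow about 6,000 Da, and extend length and charge limits to match. Compare limits of two through five at fixed FDR, continuing upward while counts rise. Confirm that the additions contain extra uncleaved sites and score well above decoys, then adopt the lowest limit near the plateau.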